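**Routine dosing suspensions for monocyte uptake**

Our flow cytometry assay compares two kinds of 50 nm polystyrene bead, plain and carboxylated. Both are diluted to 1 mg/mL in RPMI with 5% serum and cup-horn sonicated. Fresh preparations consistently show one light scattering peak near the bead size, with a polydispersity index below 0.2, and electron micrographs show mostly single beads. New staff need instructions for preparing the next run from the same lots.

Use the established sonication procedure for both types. Aggregation caused by sonication is a concern with aminated polystyrene in serum-containing medium, where a vortex-only aliquot helps identify it. This assay contains only plain and carboxylated beads, and their dispersions already match.

1. Dilute each stock to 1 mg/mL in the usual medium, so that the existing characterization still applies.
2. Sonicate in the cup horn for two minutes at 30 W, with 20 seconds on and 20 seconds off. Pulsing limits heating.
3. Take the routine size reading with a medium blank, because serum also scatters light. Accept one main peak near the bead size with a polydispersity index around 0.2 or lower.
4. Dose the monocytes and compare uptake as planned. Both populations start mostly single, so unequal initial clumping is not a plausible explanation for a difference.
5. Measure a spare suspension after the full incubation to document that it stayed dispersed.

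Reassess the preparation if the supplier, surface, size or medium changes, as suitable settings may not transfer.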